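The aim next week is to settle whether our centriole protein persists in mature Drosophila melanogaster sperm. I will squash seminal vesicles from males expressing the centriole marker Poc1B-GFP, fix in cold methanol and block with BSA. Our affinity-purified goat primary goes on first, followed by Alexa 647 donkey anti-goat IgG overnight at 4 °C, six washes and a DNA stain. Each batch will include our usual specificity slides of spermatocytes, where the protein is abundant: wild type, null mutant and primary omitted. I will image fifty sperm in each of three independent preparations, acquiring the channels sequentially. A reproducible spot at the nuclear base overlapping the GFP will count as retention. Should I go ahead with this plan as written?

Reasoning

A far-red spot at the nuclear base could be retained protein, but could it appear without any? GFP bleed-through is implausible, since GFP is essentially unexcited near 640 nm and the channels are acquired sequentially. What about the block? BSA can carry bovine IgG, which anti-goat antibodies often recognize. That should mostly produce a general haze, which the primary-omitted slide would reveal, so it worries me little.

Could either antibody stick to the sperm neck itself? During spermiogenesis the centrioles are remodeled and packed against a highly condensed nucleus, creating a structure that spermatocytes do not have. If it binds the primary off target, or collects secondary during the overnight incubation, I would get a spot right on the Poc1B-GFP. The null and primary-omitted spermatocytes would still look clean because they lack that structure. Would 150 sperm across three preparations protect me? No, because binding to a normal anatomical feature would repeat as faithfully as true staining. The abundance in spermatocytes also matters, since background that is trivial there could account for the entire signal in sperm.

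And if no spot appears, has the protein gone? The same dense packing might exclude antibodies or bury the epitope. GFP fluoresces whether or not antibodies can reach it, and bright spermatocytes demonstrate access only in spermatocytes. A blank neck would therefore be ambiguous too.

I would not run this quite as written. I cannot say that an artifact is likely, but I am confident these controls could miss one, so I would make two additions. First, process mature sperm negative controls in every batch, both primary-omitted and null, substituting nonimmune goat IgG on marker sperm as a weaker control if the null makes none. Second, stain parallel sperm with anti-GFP, detected in far red, to check that antibodies reach the centriole. I would count retention only when the spot clearly exceeds the sperm negative controls at identical settings, and report a blank as undetected protein.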